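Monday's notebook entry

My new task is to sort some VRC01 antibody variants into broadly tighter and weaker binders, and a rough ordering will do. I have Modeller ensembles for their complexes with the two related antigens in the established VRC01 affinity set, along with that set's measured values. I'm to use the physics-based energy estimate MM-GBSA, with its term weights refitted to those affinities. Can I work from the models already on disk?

I would worry about where the models came from if I were using fixed weights. On these VRC01 complexes, FoldX gets only about half the correlation with affinity from Modeller that it gets from Rosetta, and standard MM-GBSA is sensitive to the builder too. But I'm refitting the weights, which makes the builder matter much less in this very system. Since I need only a coarse ordering, rebuilding would buy little. I'll average the energy terms over the existing models, fit them to RT ln Kd, and sort the variants.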